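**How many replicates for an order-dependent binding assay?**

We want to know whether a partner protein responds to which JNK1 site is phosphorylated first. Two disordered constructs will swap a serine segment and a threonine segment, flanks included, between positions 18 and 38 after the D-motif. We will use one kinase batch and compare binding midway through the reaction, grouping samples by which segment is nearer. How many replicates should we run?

**Best answer**

Batch variation is the obvious worry, but your single kinase stock removes it.

Your groups are defined by an arrangement that is presumed to change a sequence of events. If reactivity belongs to the pieces being rearranged, it travels with them. The same segment may then lead in both constructs, and even many replicates could wrongly suggest that its going first is irrelevant.

At roughly 13 to 43 residues downstream, JNK1 order can be set mostly by flanks and by serine outrunning threonine. Position matters chiefly because upstream sites are suppressed. Labs' findings conflict, so first measure site-specific rates by NMR.

If the order is unchanged, hold the segments in place, equalise their flanks as far as binding permits, and exchange only the acceptors. Verify reversal, and check that the fully phosphorylated versions bind alike. With rate ratio r, only r/(1 + r) of molecules take the intended route, so use that diluted contrast and your pilot's scatter to choose the replicate number.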